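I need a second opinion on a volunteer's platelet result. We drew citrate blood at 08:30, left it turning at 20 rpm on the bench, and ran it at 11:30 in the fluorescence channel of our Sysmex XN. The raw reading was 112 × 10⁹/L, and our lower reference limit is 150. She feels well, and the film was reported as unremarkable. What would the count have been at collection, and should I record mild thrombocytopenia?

Her count was probably normal. The three hours of turning matter most, since continuous mixing makes platelets clump in citrate and typically removes about 30% from the count. That is roughly double the loss in a tube left standing.

First correct for the liquid anticoagulant: 112 × 1.1 is about 123. Then divide by the fraction remaining: 123 / 0.70 is about 176 × 10⁹/L. A routine 15% allowance would give 145 and wrongly suggest that she is low. Fresh citrate can itself read about a tenth below EDTA, so her circulating count may be higher still.

Neither the channel nor the film excludes this explanation. Fluorescence does not recover clumped platelets, and a film reader who requires five platelets per clump can pass over smaller groups.

Record 123 as the dilution-corrected measurement and label 176 as approximate, because losses differ widely between people. Confirm with a promptly analyzed EDTA sample. If she clumps in EDTA, count citrate immediately or keep a magnesium sulfate tube upright and still. That tube also loses about a third after three hours of rotation.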